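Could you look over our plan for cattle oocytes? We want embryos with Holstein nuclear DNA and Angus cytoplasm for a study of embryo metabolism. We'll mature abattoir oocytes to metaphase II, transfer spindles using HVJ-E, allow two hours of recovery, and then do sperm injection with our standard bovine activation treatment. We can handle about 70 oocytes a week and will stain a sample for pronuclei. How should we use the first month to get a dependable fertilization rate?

Spend it deciding when to inject. In mouse oocytes, HVJ-E transfer followed by recovery can leave some resuming meiosis without sperm, and normal fertilization can be lower than when injection comes first. Labs have had mixed results, and the advantage isn't established in cattle, so test it before settling on your schedule.

1. Divide each week's oocytes, matched for maturation time, into three groups.
2. Give one your planned procedure. In the second, inject intact recipients and exchange spindles immediately. Give the third sperm injection alone.
3. Use the same bull and activation treatment throughout, activating after manipulation and cytochalasin washout are complete.
4. Record survival. Among the survivors you stain, calculate the proportion with two pronuclei and a second polar body.

Running only your planned procedure would leave you unable to tell a scheduling loss from the ordinary difficulty of bovine sperm injection. If both reconstructed groups keep up with the third, stay with your plan. If both trail it, examine oocyte age, handling and washout. If injecting first is ahead week after week, use it for the metabolism study.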